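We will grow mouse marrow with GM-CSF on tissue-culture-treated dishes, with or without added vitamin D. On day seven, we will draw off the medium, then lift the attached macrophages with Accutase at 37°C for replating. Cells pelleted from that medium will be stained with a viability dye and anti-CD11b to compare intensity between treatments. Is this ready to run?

Review: The proposal combines a release treatment with measurement of an exposed protein. Such treatments can dislodge more than intended, making a component look naturally scarce. Splitting ribosomes with EDTA, for instance, also sheds some of their proteins, which then seem not to belong to the subunits. With attached GM-CSF macrophages, warm Accutase lowers CD11b staining, probably by proteolysis, so intensity work calls for ten minutes at room temperature and gentle scraping.

That loss requires the measured cells to meet the enzyme. Yours leave the dish before it is added. The digested cells go only to replating, for which a warm harvest is reasonable.

Go ahead as written. Pellet the floating cells, wash, stain and compare CD11b within live-cell gates, reporting the result as that of the non-adherent fraction.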